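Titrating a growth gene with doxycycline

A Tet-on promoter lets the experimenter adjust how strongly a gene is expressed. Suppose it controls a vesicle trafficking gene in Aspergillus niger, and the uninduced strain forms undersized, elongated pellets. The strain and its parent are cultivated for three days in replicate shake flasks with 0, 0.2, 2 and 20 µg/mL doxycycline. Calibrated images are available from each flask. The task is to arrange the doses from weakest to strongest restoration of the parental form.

Begin with one dose plot apiece for diameter, area, aspect ratio and solidity. Add pelleted percentage, calculated as 100 × pellet area / total fungal area after removing debris and mats. At each dose, estimate the gap from the parent using flask summaries. Let diameter, aspect ratio and pelleted percentage decide the order, and acknowledge ties or disagreements.

Compressing shape into morphology number can erase the response. That index is nearly (solidity/aspect ratio)^1.5. A hypothetical pellet with solidity 0.91 and aspect ratio 1.40 scores 0.52, and so does a much rounder one with values of 0.78 and 1.20. Partial induction can cause such a shift, as a smooth coat of stunted hyphae gives way to uneven stretches of normal growth.

Solidity may thus become less parental during real rescue. Always establish under the microscope whether a ragged border is healthy, damaged or wrongly traced, and admit solidity to the ranking only when it follows recovery.

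This account rests on visual inspection for a single gene. Test your ranking against the length, and length per branch, of young hyphae on agar.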